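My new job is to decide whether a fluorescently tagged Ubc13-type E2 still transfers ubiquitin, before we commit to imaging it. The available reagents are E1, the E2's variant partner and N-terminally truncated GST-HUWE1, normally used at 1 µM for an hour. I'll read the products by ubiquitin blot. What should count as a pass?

"More signal than without it" is tempting. But all-or-nothing comparisons bundle the property I care about with every side effect of supplying the material. Gene-silencing hairpins do this in fly neurons: even one with no target can activate an energy sensor, possibly just by engaging the machinery.

A fusion crippled by its tag could be my targetless hairpin, and I'd send a dead enzyme to the microscope. On sparse evidence, this ligase can build a smear with an E2 variant incapable of being charged. A clean no-E2 lane wouldn't warn me.

A pass therefore needs two results. Without partner or ligase, the fusion must form a ubiquitin thioester within ten minutes, visible on a nonreducing gel and lost on reduction. And the same fusion with alanine replacing its catalytic cysteine, folded and equally concentrated, must give no smear. If both give smears, I'll move to a compatible RING ligase. Before failing the fusion, I'll assay with and without partner and look for monoubiquitination and free chains, including di-ubiquitin near 17 kDa.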